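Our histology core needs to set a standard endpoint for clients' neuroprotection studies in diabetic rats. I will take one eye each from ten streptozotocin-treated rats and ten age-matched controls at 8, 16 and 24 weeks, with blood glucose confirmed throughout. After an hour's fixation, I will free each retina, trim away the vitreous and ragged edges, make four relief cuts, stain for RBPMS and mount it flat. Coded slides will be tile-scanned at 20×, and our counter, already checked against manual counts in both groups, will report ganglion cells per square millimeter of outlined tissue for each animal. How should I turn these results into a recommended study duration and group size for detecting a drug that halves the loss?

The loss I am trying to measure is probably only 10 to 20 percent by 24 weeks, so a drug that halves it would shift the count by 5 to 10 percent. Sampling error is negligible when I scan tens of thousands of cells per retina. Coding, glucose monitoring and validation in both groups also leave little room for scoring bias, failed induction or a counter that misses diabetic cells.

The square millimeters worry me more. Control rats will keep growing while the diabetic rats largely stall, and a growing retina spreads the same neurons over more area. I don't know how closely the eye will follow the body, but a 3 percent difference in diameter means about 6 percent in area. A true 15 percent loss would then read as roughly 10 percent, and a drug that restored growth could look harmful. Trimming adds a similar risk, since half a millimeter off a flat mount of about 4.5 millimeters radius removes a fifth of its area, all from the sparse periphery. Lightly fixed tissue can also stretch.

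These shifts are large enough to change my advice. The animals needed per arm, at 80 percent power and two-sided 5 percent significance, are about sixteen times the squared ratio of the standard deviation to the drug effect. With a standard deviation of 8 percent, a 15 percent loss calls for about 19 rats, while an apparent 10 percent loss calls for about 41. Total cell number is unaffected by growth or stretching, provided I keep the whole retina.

Can I count on that in all sixty eyes, and in every client's study? Ragged edges suggest that tissue is lost before I trim anything. If diabetic retinas tear more, totals would exaggerate the loss while overall density would hide it. I need to compare the same territory in every animal.

I will mark the superior pole, align the scans at the optic disc, close the relief cuts digitally, and measure density only within the region preserved in every mount of both groups. That leaves the far periphery untested and does not correct for growth, so I will also record eye diameter and flag any age at which size differs enough to affect the result.

At each age, the common-region values will supply the control-minus-diabetic difference and the between-animal standard deviation. I will recommend the earliest duration at which half of a conservative estimate of that difference is detectable with a practical group size, allowing for deaths. If none qualifies, I will tell clients so.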